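A Western blot can show normal amounts of the chromosome partition protein ParB after a working gene is inserted beside the broken one in Pseudomonas. Yet the bacteria can still mishandle their chromosomes and move poorly, for unknown reasons.

Silicone fibers spun inside a temporary shell containing zinc oxide can look flawless, then merge into a nearly airtight film after curing and washing. The shell holds their shape whatever the state of the core. In both cases, inspection covers something necessary and misses a further requirement.

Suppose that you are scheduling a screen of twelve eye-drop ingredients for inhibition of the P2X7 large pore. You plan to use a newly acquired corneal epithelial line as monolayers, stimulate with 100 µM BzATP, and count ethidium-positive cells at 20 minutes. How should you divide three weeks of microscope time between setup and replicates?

The schedule rests on a similarly incomplete inspection. Ethidium entry corresponds to the band or the smooth fiber, while admitting larger molecules is the further requirement. Corneal cells can match a pore-forming control on ethidium and still exclude TO-PRO-3. Replication could thus give you precise results for "inhibitors" of a pore that was never open. Because ethidium alone cannot establish that pore, reserve the first sessions for these steps.

1. Plate your line beside pore-forming fibroblasts, with separate wells for ethidium and TO-PRO-3.
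2. Give each pairing vehicle, BzATP, or BzATP plus a selective antagonist.
3. Image every few seconds for at least 20 minutes at 37°C. Compare onset times and positive fractions, ignoring shedding cells.
4. Book the screening replicates only once your line shows antagonist-sensitive uptake of both dyes.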